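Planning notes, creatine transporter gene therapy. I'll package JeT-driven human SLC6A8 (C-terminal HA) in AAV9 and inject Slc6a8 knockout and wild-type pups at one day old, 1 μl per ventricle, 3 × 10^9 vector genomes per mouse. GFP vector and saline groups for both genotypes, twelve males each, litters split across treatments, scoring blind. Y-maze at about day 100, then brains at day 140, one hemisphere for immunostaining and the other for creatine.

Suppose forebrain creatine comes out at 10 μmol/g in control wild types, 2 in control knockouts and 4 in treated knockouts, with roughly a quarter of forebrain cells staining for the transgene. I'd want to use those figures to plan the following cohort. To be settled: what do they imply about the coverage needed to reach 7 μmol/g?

Let's start with what scaling by coverage assumes. It suits a product that stays in the cell making it, so that tissue concentration is a weighted average of corrected and uncorrected cells. It would fail for a secreted enzyme that rescues its neighbours. SLC6A8 is a membrane transporter, and the creatine it imports is largely trapped inside the cell, so we have the right kind of material. A quarter of the cells buys us 2 μmol/g, which puts corrected tissue at 2 + 2/0.25, or 10 μmol/g. That matches wild type, as we would expect if each transduced cell were restored and the rest stayed deficient.

Could the HA tag be impairing the transporter? To change our plan, it would have to leave corrected cells well short of normal, and our arithmetic suggests that they are not. Any modest penalty is also already included in the measured slope, provided we keep the same construct.

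We should also ask whether additional cells will behave like the first quarter. Neurons and glia differ in volume and creatine content, staining can miss weak expressers, and delivery across the blood–brain barrier might eventually limit uptake. These could bend the line, but we would need the average gain per additional cell to halve before the target required complete coverage. Nothing in these figures suggests so large a drop.

So we write creatine = 2 + 8 × coverage, and reaching 7 μmol/g requires 5/8, or roughly 60–65% of forebrain cells, about two and a half times the present coverage. We should plan for about two thirds, with similar expression per cell, and treat that as a rough extrapolation. It will probably take more than two and a half times the dose, because extra vector partly reaches cells already transduced, so the next cohort should test a dose range and aim for wider spread.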